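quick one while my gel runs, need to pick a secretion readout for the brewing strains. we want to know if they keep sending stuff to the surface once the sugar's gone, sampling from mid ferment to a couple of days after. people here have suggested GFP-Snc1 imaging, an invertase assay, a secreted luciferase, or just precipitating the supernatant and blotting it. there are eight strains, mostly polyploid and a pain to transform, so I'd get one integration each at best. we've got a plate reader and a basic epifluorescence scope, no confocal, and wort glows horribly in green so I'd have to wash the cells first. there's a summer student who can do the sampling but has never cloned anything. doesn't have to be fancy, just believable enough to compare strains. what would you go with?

I'd go with the supernatant, but measure what's released over a fixed window, because protein already in the beer mostly tells you what happened earlier. It needs no cloning, works on all eight strains, and the student can handle the sampling.

At each timepoint, spin down about 20 OD units, wash, and resuspend in 2 ml of that same ferment's liquid, cleared of protein through a 10 kDa spin filter. That keeps sugar and ethanol as they were, whereas water would starve the cells and fresh medium would refeed them. Use it for the wash too. Take half immediately and half after about three hours at fermentation temperature. Spin both twice and freeze the supernatants and pellets. Later, precipitate with 10% TCA plus 0.02% deoxycholate, wash with cold acetone and load by viable cell number.

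Blot for a secreted protein such as Hsp150 if you can get an antibody, or use concanavalin A for mannoproteins generally. Probe for Pgk1 too, since lysis late in the ferment can pass for secretion. Include an azide plus fluoride control, 10 mM each, to show how much is just shedding from the wall. Express each strain relative to its own mid-ferment value, across three ferments, and line them up by gravity because they'll finish on different days. Try two strains first to check that three hours gives enough signal, and break up flocs with EDTA in the counting aliquot.

If the blots are too faint, secreted NanoLuc is the best use of your one integration, with the same timed window, provided your reader does luminescence. Either readout reflects synthesis as well as export, so check the pellets to see whether protein is backing up inside.

I'd skip invertase because it's glucose repressed, so expression changes just as the sugar runs out. GFP-Snc1 is a poor fit too, as washing off the wort can shift its localisation before you get to look.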